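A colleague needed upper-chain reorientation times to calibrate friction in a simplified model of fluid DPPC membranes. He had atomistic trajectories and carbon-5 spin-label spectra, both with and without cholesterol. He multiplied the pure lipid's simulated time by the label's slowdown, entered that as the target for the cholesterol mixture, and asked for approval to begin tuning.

That target probably builds in excessive friction. Cholesterol can double the nitroxide's time while simulated DPPC segments gain order with their time almost unchanged. A fixed-diffusion cone estimate would err the other way.

Recalculate both targets from unlabelled lipids. Compute the P2 autocorrelation of the unit vector perpendicular to both carbon-5 C–H bonds, then fit two exponentials above a plateau, S². Tune confinement to S and friction to the amplitude-weighted mean decay time. Because findings elsewhere are inconsistent, check the atomistic dynamics against NMR relaxation before tuning.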